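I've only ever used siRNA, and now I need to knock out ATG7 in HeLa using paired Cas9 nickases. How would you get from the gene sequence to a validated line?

Unlike siRNA, this needs every allele disrupted, so allow about eight weeks to get clones.

1. Use CHOPCHOP to design three pairs in an early coding exon shared by all isoforms, on opposite strands, with PAMs facing outward and 5′ ends 0 to 20 bp apart.
2. Clone them into a D10A puromycin vector, such as PX462.
3. Transfect 1 µg of each partner per six-well. Next day, start 48 hours of puromycin (1 to 2 µg/mL).
4. Sequence the pools and plate the best at 0.5 cells per well.
5. Keep three clones with only frameshift alleles by amplicon sequencing.
6. Blot for loss of ATG7 and LC3-II, including after two hours of starvation with 100 nM bafilomycin A1.

Finally, re-express ATG7 to confirm your phenotype, because HeLa clones vary considerably.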